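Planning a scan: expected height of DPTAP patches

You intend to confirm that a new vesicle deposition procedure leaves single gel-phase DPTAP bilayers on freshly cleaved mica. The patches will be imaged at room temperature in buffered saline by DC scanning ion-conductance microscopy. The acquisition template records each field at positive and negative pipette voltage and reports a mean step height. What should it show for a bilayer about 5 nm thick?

**What to expect.** The two images will give different heights, and their mean at +100 and −100 mV will be near 9 nm. A single bilayer could therefore be mistaken for two. This size applies at pH 7 in 150 mM NaCl, with a 99% setpoint and a pipette of about 15 nm inner radius.

**Cause.** Height changes with bias because DPTAP and mica differ in charge. The errors at opposite polarities do not cancel, probably because the gap between pipette and surface peaks near zero charge and shrinks for either sign. Subtracting the images shows charge contrast but gives no thickness.

**Diagnosis and remedy.**

1. Choose one edge, preferably near a place where bilayers stack. Scan at +100, −100 and again +100 mV, pipette relative to bath, waiting 2–5 minutes after each switch.
2. Compare the profiles. If only the step up from mica changes, and it then recovers, that indicates the artifact. If it does not recover, look for drift or sample change. Similar readings are no proof of accuracy, since both can be low.
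3. Read thickness from the step between stacked layers. For DPTAP, this is independent of bias and matches atomic force microscopy (AFM).
4. If you need height above the mica itself, use AFM in the imaging buffer at about 100 pN to limit deformation. Compare with the expected molecular height, since charge can affect AFM too.
5. If you need a correction and have neither stacks nor AFM, first try simulating the standoff over each surface for your pipette and the effective charges. Subtract the lipid-minus-mica standoff difference from the apparent height, and treat the answer as an estimate until checked against a known thickness.

**Setting to use.** An uncorrected +100 mV scan comes within about 1 nm, which is enough to distinguish one bilayer from two. Turn off the averaging and judge the deposition from that image.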